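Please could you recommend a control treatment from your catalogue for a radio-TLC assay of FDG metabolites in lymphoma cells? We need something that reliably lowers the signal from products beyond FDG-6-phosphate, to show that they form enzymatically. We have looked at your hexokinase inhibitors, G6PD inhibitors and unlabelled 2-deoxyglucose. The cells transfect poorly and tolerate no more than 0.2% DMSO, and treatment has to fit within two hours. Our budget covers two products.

Unlabelled 2-deoxyglucose is the most dependable choice. It dissolves in water and competes with FDG for uptake and phosphorylation, reducing the supply to all downstream products. Start at 10 to 20 mM, added 15 to 30 minutes before a 60 minute labelling and kept present throughout. Check viability, since it also depletes ATP.

For your second purchase:

- To confirm dependence on phosphorylation, I would choose a water-soluble hexokinase inhibitor such as mannoheptulose, piloted at 10 to 30 mM because it is fairly weak. Avoid 3-bromopyruvate, which is toxic and unselective.

- G6PDi-1 and DHEA are not reliable negative controls. Although they inhibit glucose-6-phosphate oxidation, they can raise FDG uptake and downstream products, and cannot tell you which enzyme is responsible. The rise may not occur in every cell type, so if you explore G6PDi-1, check the direction against vehicle at 10 to 50 µM. A 25 mM stock keeps you within 0.2% DMSO.

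Both 2-deoxyglucose and hexokinase inhibitors lower FDG-6-phosphate too, so neither proves that the later steps are enzymatic. For that, incubate FDG-6-phosphate (a briefly labelled, deproteinised cell extract will do) with fresh and boiled lysate, adding magnesium and about 0.5 mM NADP+. Products should increase only with fresh lysate, though conversion can be too slow to detect, so a negative result is inconclusive.

Compare decay-corrected counts per cell rather than percentages of each lane, which can hide an overall fall, and run a cell-free FDG lane to identify impurities.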